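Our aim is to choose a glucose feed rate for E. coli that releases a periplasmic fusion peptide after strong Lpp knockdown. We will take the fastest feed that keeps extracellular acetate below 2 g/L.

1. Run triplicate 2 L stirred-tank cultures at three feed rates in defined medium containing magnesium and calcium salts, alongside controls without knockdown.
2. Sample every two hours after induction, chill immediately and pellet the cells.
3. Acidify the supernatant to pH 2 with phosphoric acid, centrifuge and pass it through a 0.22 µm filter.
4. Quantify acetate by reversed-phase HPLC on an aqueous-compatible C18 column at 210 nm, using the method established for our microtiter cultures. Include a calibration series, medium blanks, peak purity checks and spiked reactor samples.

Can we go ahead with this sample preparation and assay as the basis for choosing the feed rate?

The threshold of 2 g/L is about 33 mM acetate, which is comfortably measurable at 210 nm even though acetic acid absorbs weakly. At pH 2 it is almost entirely protonated, as it needs to be for retention on an aqueous-compatible C18 column. My concern is therefore whether these reactor samples differ from the microtiter samples in a way that could bias the reading.

Strong Lpp knockdown loosens the outer membrane, so I expect more protein, lipopolysaccharide and vesicles in the supernatant, along with the fusion peptide. Acidification and centrifugation should remove part of that material, though some will pass the filter. Peptides absorb strongly at 210 nm, but under the highly aqueous conditions used for acetate, most should be retained far longer or pass through near the solvent front. Any fouling serious enough to matter should show in the peak shapes and spike recoveries. Acetic acid itself is small and soluble, so I expect very little to be lost with the precipitate.

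I also considered the magnesium and calcium, since phosphoric acid is being added. Their phosphates precipitate at neutral or alkaline pH and are soluble at these levels at pH 2, so they should neither trap acetate nor block the column.

Faster feeding could produce other organic acids that elute nearby. Medium blanks would miss those, but peak purity checks and spiked reactor samples examine the actual broth, and the controls without knockdown help expose anything peculiar to leaky cells. Purity checks are imperfect for acids with similar spectra, but the usual fermentation acids are generally separable from acetate on this kind of column.

Finally, cells could make or consume acetate after sampling, but immediate chilling and pelleting leave little opportunity. The cells are also removed before the acid goes in, so it cannot extract their contents. Acetate already crosses membranes readily, which means a leaky envelope should not create a special sampling artifact. Triplicate cultures sampled every two hours should reveal any sustained accumulation.

I am fairly confident that the assay will show which feeds stay below your limit, and the checks you have included address the realistic interferences. Go ahead as written.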